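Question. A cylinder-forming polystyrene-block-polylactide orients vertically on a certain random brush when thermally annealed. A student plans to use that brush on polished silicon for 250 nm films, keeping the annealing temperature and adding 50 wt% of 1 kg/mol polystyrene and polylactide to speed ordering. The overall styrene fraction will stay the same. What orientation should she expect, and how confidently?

Model answer. The surface was matched to a single substance and is now being reused for a mixture of very different chain lengths. Equal overall composition does not ensure equal behavior at a boundary. Because chain ends favor walls, the shortest chains probably become enriched there, rewarding whichever orientation gives them contact.

In her film, the most abundant short chains belong to the matrix. Horizontal cylinders could let them cover the brush, at the price of excluding the minority homopolymer. She might thus get excellent order in the wrong direction, since faster ordering does not itself favor vertical domains.

She cannot count on vertical cylinders. In PS-b-PMMA, heavy loading with such short homopolymers reverses the neat prediction: a roughly 70% styrene brush gives horizontal cylinders and mostly vertical lamellae. For polylactide, reversal is only a suspicion, to be settled with the actual blend. She should track the primary GISAXS position q* from low loading up to 50%, look for a dominant in-plane peak near (√3/2)q* as the sign of horizontal cylinders, and examine a cross-section down to the substrate.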